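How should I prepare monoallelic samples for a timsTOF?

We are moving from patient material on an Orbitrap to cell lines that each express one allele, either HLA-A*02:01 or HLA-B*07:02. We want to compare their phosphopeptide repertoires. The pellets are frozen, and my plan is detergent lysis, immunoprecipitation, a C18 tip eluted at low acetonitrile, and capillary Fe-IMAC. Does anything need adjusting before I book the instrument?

Swap the C18 for a hydrophilic interaction (HILIC) tip. Polymers and detergents that survive C18 suppress ionization at the source, before ion mobility can help. Hydrophilic peptides can also wash away, and weak elution leaves hydrophobic ones behind, which could bias your allele comparison.

1. Include 100 U/mL Benzonase and 2 mM MgCl₂ at lysis so DNA cannot obstruct the capillary. Watch for EDTA, which ties up magnesium.
2. Spin 10 µL of polyhydroxyethyl aspartamide (12–20 µm, 200 Å) onto glass fiber in a tip at 350 × g.
3. Make binding solvent from 90% acetonitrile and 20 mM ammonium formate, pH 3. Pass through 100 µL each of 0.5% formic acid, binding solvent, 200 mM ammonium formate, and water, then equilibrate twice with binding solvent.
4. Spike your peptides with phosphopeptide standards and dry them. Take them up in 10 µL of 200 mM ammonium formate, followed by 90 µL acetonitrile. Load, then wash with 100 µL binding solvent.
5. Collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would release retained proteins. Inspect an aliquot for polymer ladders, β2-microglobulin, and peptide abundance to decide how much to enrich.
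6. Dry the rest, then dry twice from methanol. In a fume hood, add 80 µL anhydrous 3 M methanolic HCl for 15 minutes, dry, and repeat. This stops carboxylates from binding iron. Longer incubation adds side products.
7. Redissolve in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid and apply to Fe-NTA at 0.5 µL/min.
8. Search with +14.0157 Da on Asp, Glu, and C-termini, and check the standards for recovery and conversion.

Support for HILIC's advantage is limited and concerns total HLA peptides. It may shrink with clean samples or when C18 is run with trifluoroacetic acid, so try both on a split eluate.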